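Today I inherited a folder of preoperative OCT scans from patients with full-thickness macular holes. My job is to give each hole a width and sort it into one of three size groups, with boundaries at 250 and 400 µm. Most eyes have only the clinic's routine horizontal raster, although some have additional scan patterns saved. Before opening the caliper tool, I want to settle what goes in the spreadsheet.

The width I need is the minimum linear diameter, which is smallest over depth but largest over direction. Picking the best horizontal slice leaves direction unexplored. Holes are often oval, with the widest meridian off horizontal about three quarters of the time, so I would be pushing borderline cases into too small a group.

First I will search those additional patterns for well-centered radial sets. Wherever I find one, I will use the 1:1 µm display, choose the widest meridian and measure its narrowest gap parallel to the pigment epithelium. That number needs no correction.

Raster readings are approximate lower bounds. Adding 45 to 50 µm gives a rough radial equivalent for standard rasters, so holes at about 210 to 250 or 360 to 400 µm probably belong one group up, unless shown to be round. The allowance rests on thin evidence, so I will average radial minus horizontal in eyes with both and see whether it changes with size.

My columns will be raw width, scan mode and probable group. Comparisons with horizontally measured trials get the raw column.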